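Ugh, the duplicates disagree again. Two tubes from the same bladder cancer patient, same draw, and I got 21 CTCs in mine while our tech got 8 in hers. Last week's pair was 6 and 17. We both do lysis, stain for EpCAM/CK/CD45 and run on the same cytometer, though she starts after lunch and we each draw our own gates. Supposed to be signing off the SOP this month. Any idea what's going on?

I'd suspect gating first, plus counting noise. At these numbers, chance alone gives each count a standard deviation of three or four, though both gaps are somewhat larger than I'd expect. If the higher count switched operators last week, delay alone is unlikely.

Swap the four files and regate them blind, then apply one template. If the counts converge, lock those gates into the SOP. Check the time plots for bursts and confirm you both acquired the whole tube.

If they still differ, split healthy blood spiked with about 200 cells per tube, and both process it morning and afternoon, with unspiked controls. That separates handling from delay. Hold sign-off until then, and specify a start window and acceptance limits that allow for Poisson noise.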